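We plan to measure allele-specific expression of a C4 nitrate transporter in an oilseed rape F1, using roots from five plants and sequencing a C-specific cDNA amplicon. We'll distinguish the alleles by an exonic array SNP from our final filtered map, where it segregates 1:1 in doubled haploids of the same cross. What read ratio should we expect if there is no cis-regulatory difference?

Any expected ratio assumes a number of templates, and yours is inferred from a probe that has two very similar loci to choose from. Such a probe can keep reporting after its own locus has disappeared, probably by pairing with the other. What looks like a second allele then belongs to a different gene copy.

If both parents contribute a C4 copy, expect about 50:50. If one has lost it and the array is reading the A homoeologue, your hybrid has a single C allele, and you should expect nearly 100:0. All five plants would agree, and you could report complete silencing of a gene that isn't there.

The SNP can't decide between these cases, because contrasting calls and 1:1 inheritance occur in both. Establish presence before extracting RNA. Go back to the array export, sort it by position, and see whether the excluded markers around the gene drop out together in one parent and a consistent half of the lines. Then amplify each parent's genomic DNA with primers matching both subgenomes, and Sanger sequence across bases that tell A from C. A-only peaks suggest that the parent has no C allele to express. Adopt 50:50 as your expectation once the neighbours call normally and both parents show double peaks.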